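Dear student,

A worm biologist would naturally assume that if detergent washes lamin out of early meiotic nuclei as usual, this nuclear lining has loosened normally. Yet mutants missing a few phosphorylation sites pass that test while failing to move lamin into the nuclear interior. Possibly the remaining phosphorylation is enough for one event and too little for the other. Two consequences of one process need not be equally demanding, which brings me to your plan.

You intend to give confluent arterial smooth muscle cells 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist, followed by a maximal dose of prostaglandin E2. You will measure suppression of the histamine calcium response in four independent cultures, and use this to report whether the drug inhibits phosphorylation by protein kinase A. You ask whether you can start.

You are letting one consequence speak for all the others, and if it is an undemanding one, it will outlast a considerable loss. Calcium suppression is your detergent test, probably satisfied by a small pool of kinase. Phosphorylation across the cell is more like lamin redistribution, faltering sooner. You would see normal suppression and report no inhibition where there is some.

Spare capacity in one readout tells you little about another. In these cells, expect the antagonist to wipe out phosphorylation evoked by 8-Br-cAMP and to reduce prostaglandin's partly, even with maximal suppression untouched.

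Before starting, add a whole-cell substrate blot. Choose an 8-Br-cAMP dose that matches prostaglandin's bands, include basal wells with and without drug, and calculate the fraction of each increase that is lost. Replace the single dose in your calcium assay with a full curve, and report its midpoint shift alongside its maximum.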